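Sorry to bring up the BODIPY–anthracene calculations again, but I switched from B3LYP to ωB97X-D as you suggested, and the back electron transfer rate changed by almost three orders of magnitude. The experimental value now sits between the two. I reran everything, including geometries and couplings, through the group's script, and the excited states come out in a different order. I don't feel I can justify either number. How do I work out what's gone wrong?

Quite possibly nothing has gone wrong, as these functionals can easily differ this much. B3LYP usually places charge-transfer (CT) states too low, while default ωB97X-D can place them too high, particularly with linear-response solvation. Recombination to the ground state is normally in the inverted region, where a few tenths of an eV can change the rate by orders of magnitude. The reordering is expected, but it may have tripped the script.

Check that first, because it takes minutes. If the script selects a fixed root such as S1, it may now be using a local BODIPY excitation. Inspect natural transition orbitals and fragment charges in both runs, looking for close to one electron transferred. Do this at the final excited-state geometries too, since roots can swap during optimization. If the state is wrong, redo its geometry, reorganization energy and coupling with state tracking.

If both states are right, list the driving force, reorganization energy and coupling from each run, and swap them into the rate expression one at a time. I would expect the driving force to dominate, with ωB97X-D giving the slower rate. If the coupling dominates, it must have changed roughly thirtyfold, so compare the BODIPY–anthracene dihedrals and run both functionals on one geometry. Near 90 degrees the coupling is very sensitive to twisting, so Boltzmann-average its square over about 60 to 120 degrees in 10 degree steps.

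If the couplings still differ on one geometry, see whether the script uses two-state fragment charge difference. When reordering puts even a fairly pure CT state among local excitations, slight mixing multiplied by the large gap can inflate its coupling to S0. This does not happen in every system, so check with a multistate diabatization over S0 and the low local and CT states, adding states until the coupling settles.

For a defensible number, I would keep ωB97X-D, use state-specific equilibrium solvation, and check the CT energy against redox potentials with a Coulomb correction, or against CT emission allowing for reorganization. If it misses by more than about 0.2 eV, use the experimental driving force. Use Marcus–Levich–Jortner with an effective mode near 1,500 cm⁻¹, since classical Marcus theory exaggerates the inverted-region falloff. Agreement within tenfold is good.

Before comparing, check whether the measured decay includes recombination to the BODIPY triplet. That channel often matters in these dyads, and a rate to S0 alone omits it.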